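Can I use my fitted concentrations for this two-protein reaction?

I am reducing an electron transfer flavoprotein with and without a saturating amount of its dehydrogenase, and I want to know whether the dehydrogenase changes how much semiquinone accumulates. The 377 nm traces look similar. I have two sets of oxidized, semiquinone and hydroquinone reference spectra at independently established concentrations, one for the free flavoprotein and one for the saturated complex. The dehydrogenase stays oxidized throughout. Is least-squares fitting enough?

Best answer: Yes. Trouble arises when spectra of a free protein are used to fit a complex, because binding can dim the semiquinone and conceal a higher yield. You measured references for the complex itself, so any such change is already built into your coefficients.

Fit each reaction with its own reference set, allowing for any absorbance from the reductant and excess dehydrogenase. Use the whole spectrum, constrain concentrations to be nonnegative, and inspect the residuals. Then report semiquinone divided by total flavoprotein for each condition. If those fractions agree within replicate error, report no detectable effect.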